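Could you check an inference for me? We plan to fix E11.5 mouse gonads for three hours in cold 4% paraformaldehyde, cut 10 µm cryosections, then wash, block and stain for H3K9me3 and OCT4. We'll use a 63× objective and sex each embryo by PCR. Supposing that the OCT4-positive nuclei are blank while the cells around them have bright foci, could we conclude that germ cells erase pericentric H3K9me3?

Your argument would use a signal in one kind of cell to vouch for its absence in another. That works only if both respond alike to sample preparation. An antibody reports the target that it can still recognise after processing, and that fraction can differ between cells lying side by side. Bright neighbours prove that the reagents work, and little more.

Here the somatic cells are doing the vouching, and the germ cells are the ones that respond differently. You could end up reporting erasure where there is only a modest decrease.

After routine fixation, E11.5 germ cells can look almost devoid of H3K9me3 although they retain it. Altered epitope availability is suspected, but unproven. It is natural to blame overfixation and try antigen retrieval, yet what preserves the signal is more fixation.

Once you have washed off the embedding medium, post-fix the slides for 30 minutes at 37 °C, for which 4% paraformaldehyde is reasonable. Rinse in PBS, then block. Give an adjacent slide just ten minutes at room temperature, which is insufficient, to reveal how much the picture depends on fixation. Also prepare drying-down nuclear spreads from fresh gonads, and call the mark lost only if it is missing from both the spreads and the fully post-fixed sections.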